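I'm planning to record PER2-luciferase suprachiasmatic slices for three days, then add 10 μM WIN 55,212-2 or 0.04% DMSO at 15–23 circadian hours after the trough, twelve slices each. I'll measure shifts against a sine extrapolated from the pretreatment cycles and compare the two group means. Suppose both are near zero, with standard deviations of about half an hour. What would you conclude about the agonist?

With the PER2 trough near circadian time 0, your window covers much of the subjective night, including times when light-like stimuli cause delays and later times when they cause advances. An active drug could therefore average to zero. Your spread largely answers that concern, though. Opposing shifts of one to two hours would push the treated standard deviation to roughly an hour or more, whereas you have half an hour, the same as vehicle. Provided the slices are spread across the window, only small opposing shifts or a very narrow sensitive period could hide there. Plotting shift against treatment time will show this at no extra cost.

Extrapolating from three cycles also introduces error, as period estimates are imperfect and the rhythm damps. That affects both groups, however, and the vehicle result shows that fitting and handling together add little bias and only about half an hour of noise. With twelve slices each, the 95% interval on the difference is roughly ±0.4 hours, so you would have detected a consistent shift of an hour comfortably.

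WIN 55,212-2 is lipophilic and some will be lost to plastic and membrane, but 10 μM is far above its nanomolar receptor affinity. Nearly all of it would have to disappear for the slices to be effectively untreated, which is unlikely with freshly prepared drug.

I would conclude that 10 μM WIN 55,212-2 alone does not appreciably shift the PER2 rhythm of isolated suprachiasmatic slices when applied 15–23 circadian hours after the trough, with any mean effect smaller than about half an hour. That is an informative negative result. It leaves open effects during the subjective day and modulation of shifts caused by light or other inputs, which would need separate experiments.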